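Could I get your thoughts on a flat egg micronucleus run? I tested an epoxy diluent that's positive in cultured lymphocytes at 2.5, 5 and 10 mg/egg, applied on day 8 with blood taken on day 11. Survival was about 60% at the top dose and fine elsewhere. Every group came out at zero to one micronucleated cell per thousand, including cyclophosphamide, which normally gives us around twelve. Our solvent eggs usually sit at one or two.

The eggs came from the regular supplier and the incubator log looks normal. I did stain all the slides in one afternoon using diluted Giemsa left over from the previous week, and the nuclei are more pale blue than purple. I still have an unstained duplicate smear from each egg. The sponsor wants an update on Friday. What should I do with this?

Stain the duplicates with fresh Giemsa before repeating any egg work. Diluted Giemsa deteriorates within hours, and pale blue nuclei mean micronuclei could easily be invisible. That would explain both the flat cyclophosphamide group and the low solvent counts. For now, the run can't be called negative.

Try the stain on a spare smear or an already scored slide first, so you don't risk the duplicates. Use your usual method, or freshly filtered 5% Giemsa in pH 6.8 buffer for about 20 minutes after methanol fixation. Once the nuclei are deep purple, stain the cyclophosphamide and solvent duplicates and score them coded.

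- If cyclophosphamide returns to around twelve and the solvent eggs to one or two, staining was the problem. Stain the rest and rescore every group blind, documenting why the first counts were replaced.
- If the nuclei stay pale, check the buffer pH and try fresh methanol and another bottle of stock. Acridine orange on unstained duplicates is a good fallback if you have fluorescence.
- If the nuclei are purple but cyclophosphamide stays flat, suspect degraded cyclophosphamide or a dosing error. Check your scoring against an old positive slide, then repeat the experiment with a fresh vial.

Your doses look reasonable, as 60% survival at the top suggests adequate exposure and leaves enough embryos to score. If the controls recover and the diluent stays flat, that may be real, since epoxides that are positive in culture can be detoxified by epoxide hydrolase and glutathione in the embryo. It wouldn't rule out damage at the site of contact.

You should be able to check the controls before Friday. Unless the full rescore is finished, tell the sponsor that the first reading failed the positive control criterion, a staining fault is suspected and retained slides are being evaluated. Reserve eggs now in case you need the repeat.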